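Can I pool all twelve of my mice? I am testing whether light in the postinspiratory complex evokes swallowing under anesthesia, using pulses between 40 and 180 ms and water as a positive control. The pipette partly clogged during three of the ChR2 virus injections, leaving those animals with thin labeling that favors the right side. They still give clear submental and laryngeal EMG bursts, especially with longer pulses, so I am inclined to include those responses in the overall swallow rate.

A swallow has a set sequence and its own duration: the submental peak precedes the laryngeal peak, and activity carries on after a brief trigger ends. Thin, one-sided expression can activate both muscles without producing that sequence, so your three mice could falsely raise the pooled rate.

For every response, take laryngeal peak time minus submental peak time and compare its sign with that animal's water swallows. Note whether the bursts survive light offset, then fit their duration against pulse width, keeping animals and patterns separate.

Count positive-lag events that outlast short pulses and have a near-zero slope as swallows. If both bursts are clear but the lag is negative, activity ends within the pulse and the slope is positive, score an atypical mixed response. Keep this distinct from predominantly laryngeal activation and from no response, and flag borderline traces.

Report affected mice separately, alongside blinded counts for each side. This pattern is not firmly established, and either scarcity or imbalance could explain it. Comparing unilateral and bilateral illumination in well-labeled mice would help distinguish them.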